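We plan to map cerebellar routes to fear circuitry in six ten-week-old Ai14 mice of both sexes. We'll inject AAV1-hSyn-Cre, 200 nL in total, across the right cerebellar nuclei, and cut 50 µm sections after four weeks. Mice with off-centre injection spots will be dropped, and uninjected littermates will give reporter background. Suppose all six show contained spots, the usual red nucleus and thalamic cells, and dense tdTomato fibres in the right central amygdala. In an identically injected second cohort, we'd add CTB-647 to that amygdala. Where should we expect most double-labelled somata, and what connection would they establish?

We first have to decide whose axons those amygdala fibres would be. AAV1-Cre can pass into postsynaptic neurons, and a trace of Cre makes an Ai14 cell fill its whole arbor with tdTomato. Fibres from a relay would therefore look just like fibres from the cerebellum. Since the cerebellar nuclei have little if any direct amygdala output, dense labelling points towards cell bodies elsewhere. Spontaneous recombination is an unlikely source, provided the littermates are clean.

The thalamus is tempting because we already expect red cells there, and its midline and intralaminar nuclei reach the amygdala. But the right cerebellar nuclei mainly supply the left thalamus, whose amygdala projections stay largely on the left. The right parabrachial nucleus fits better, since it receives cerebellar input and its lateral division projects heavily to the central amygdala on the same side.

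How those parabrachial cells acquired Cre is harder to settle. Transfer across a cerebellar synapse is plausible, but AAV1 also travels retrogradely, so any neuron with an axon in the injection field could turn red. The nucleus also lies close enough for a little of our 200 nL to reach it. Contained spots argue against gross spill without excluding the trace needed for recombination. Red nucleus and thalamic labelling suggests that transfer worked, but cannot tell us the route into another population.

We expect most double-labelled somata in the right lateral parabrachial nucleus, with few or none in the cerebellar nuclei. We are moderately confident of that location and much surer of the limit on interpretation: they would establish a parabrachial projection to the central amygdala, leaving a cerebellar relay as a candidate. We'll section and count through the pons in the second cohort, and before claiming a disynaptic route, we'll test whether stimulating cerebellar nuclear terminals evokes monosynaptic responses in CTB-labelled parabrachial cells.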